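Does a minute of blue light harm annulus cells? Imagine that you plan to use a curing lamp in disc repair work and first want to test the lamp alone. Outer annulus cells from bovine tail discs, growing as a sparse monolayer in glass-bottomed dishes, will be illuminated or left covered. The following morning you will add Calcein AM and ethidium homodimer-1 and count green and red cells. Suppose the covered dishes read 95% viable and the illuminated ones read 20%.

**1. When does this dye pair make healthy disc cells seem dead?**

It does so when pieces of bovine outer annulus are stained directly. Most living cells stay unlabelled and go uncounted, while damaged cells still turn red. Such pieces need an hour in 1 mg/mL Collagenase P at 37°C before staining.

**2. Does that apply to the lamp experiment?**

No, because these cells form a sparse monolayer. Each one is bathed in the staining solution, with no dense matrix for the dye to cross and no overlying cells to use it up. Ordinary staining is appropriate, and no enzyme step is needed.

**3. How should you obtain and interpret the result?**

Add the dyes straight to the dishes according to your usual cell culture protocol, image both groups at the same settings, and calculate 100 × green/(green + red). A fall from 95% to 20% represents real cell death. With those readings, conclude that the exposure is harmful and reduce the light dose.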